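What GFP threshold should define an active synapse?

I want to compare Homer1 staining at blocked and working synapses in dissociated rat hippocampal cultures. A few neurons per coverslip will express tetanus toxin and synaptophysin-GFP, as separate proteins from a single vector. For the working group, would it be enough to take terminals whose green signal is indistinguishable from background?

Best answer: No threshold guarantees that. In cultures like yours, many terminals missing intact VAMP2, which vesicles use to fuse, have no detectable green signal. Any silent ones in your working group will dilute a real Homer1 difference.

Give sister cultures a reporter-only virus, matching the ages at infection and imaging. Although this precaution hasn't been tried head to head with neighbor controls, it does keep toxin out of your reference group. Measure Homer1 at spines clearly contacted by green terminals in both sets of cultures, and compare those.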